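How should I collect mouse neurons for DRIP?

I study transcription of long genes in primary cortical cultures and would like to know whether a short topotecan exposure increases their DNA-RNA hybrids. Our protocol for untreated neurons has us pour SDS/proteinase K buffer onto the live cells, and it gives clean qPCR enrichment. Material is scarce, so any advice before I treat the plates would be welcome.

Wash the topotecan out and wait about 15 minutes before lysing. Rinse with PBS, then use drug-free conditioned medium at 37°C, timing vehicle wells identically.

Topotecan reversibly stalls topoisomerase I on nicked DNA, and washout lets the enzyme finish sealing it. Adding SDS first leaves those nicks open, which seems to destabilize adjacent hybrids and can conceal an increase altogether.

This advice is extrapolated from camptothecin in human cancer cells. Spend a few wells comparing zero and 15 minutes at highly expressed genes, looking for stronger induction after the wait.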